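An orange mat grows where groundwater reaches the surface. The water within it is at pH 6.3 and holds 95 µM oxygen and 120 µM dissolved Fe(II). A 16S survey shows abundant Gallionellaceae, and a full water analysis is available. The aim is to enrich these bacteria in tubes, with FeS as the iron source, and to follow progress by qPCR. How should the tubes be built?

Most people would start with soft agarose over FeS. But cells there band at a few tens of micromolar oxygen at most, with little iron, and the gel may feed heterotrophs. This mat needs more of both, which suggests liquid.

Now follow a cell in liquid. It oxidizes iron, clings to the oxide and sinks. If FeS covers the floor, it lands where oxygen is almost absent. The qPCR result reflects growth at the landing place, so part of the floor must be free of FeS.

Therefore, set 1–2 mL of medium with 0.5% agarose in a 10 mL tube. Autoclave a 1:1 mixture of FeS suspension and medium with 1.3% agarose, and set 0.5–0.8 mL against one side at 45°, leaving a bare shelf. Add 4 mL of liquid matching the site's major ions, pH and alkalinity. Because oxygen declines downward, keep air above it.

Measure oxygen and Fe(II) at the shelf in sterile tubes, adjusting plug size or liquid depth toward field values. Then inoculate diluted mat and harvest from the shelf. The settling argument is inferred from uninoculated tubes, so include flat-plug controls.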